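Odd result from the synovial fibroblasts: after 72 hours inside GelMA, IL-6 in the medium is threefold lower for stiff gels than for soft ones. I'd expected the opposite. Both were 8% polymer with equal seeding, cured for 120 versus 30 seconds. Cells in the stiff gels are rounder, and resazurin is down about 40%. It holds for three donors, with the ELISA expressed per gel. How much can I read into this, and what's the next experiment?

The difference is reproducible, but you can't yet attribute it to stiffness. The stiff gels also had four times the light exposure, so radical injury may have left fewer healthy cells. Even routine cures can harm sensitive stromal cells, so some of the round ones may be dying. If resazurin tracks cell number, your threefold drop shrinks to about 1.8-fold per cell, although resazurin also reflects metabolism and dye access. The remainder could come from confinement, which also causes rounding, or from IL-6 retained in the tighter network.

Next, I'd separate cure from stiffness. Repeat your two conditions and add a series of roughly 5%, 8% and 12% GelMA, all cured for 30 seconds, measuring each modulus. Run live/dead at 24 and 72 hours. Change the medium at 48 hours, collect at 72, and normalize IL-6 to DNA from digested gels, with IL6 mRNA from parallel gels. Also cast a known amount of IL-6 into cell-free gels and compare recovery, bearing in mind that curing can damage some of it.

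If the gap disappears per cell or appears only with the long cure, it's probably cell loss or injury. Unchanged mRNA with poor recovery suggests retention. If viability is similar and mRNA and secretion per cell fall with stiffness in both series, you have a credible matrix effect. Seeding cells on top of precured, washed gels would then help separate stiffness from confinement, which often makes 3D results run opposite to 2D ones.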